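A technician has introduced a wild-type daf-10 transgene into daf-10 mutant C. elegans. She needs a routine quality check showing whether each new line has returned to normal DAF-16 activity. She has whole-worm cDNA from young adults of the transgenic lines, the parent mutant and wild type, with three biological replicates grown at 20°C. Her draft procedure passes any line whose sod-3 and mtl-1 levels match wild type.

**Question 1. Would a line with a useless transgene pass?**

It probably would. Young adult daf-10 mutants already express sod-3 and mtl-1 at roughly normal levels, even though their longevity largely requires daf-16. Her criterion cannot distinguish rescue from failure.

**Question 2. What should she measure?**

She should add DAF-16-repressed genes such as dod-24, dod-17 and C32H11.4, which carry most of this kind of signal. Using several reference genes, she calculates −ΔΔCt against wild type and averages induced and repressed targets separately. The repressed class should be about two- to fivefold low in the parent and recover in rescued lines. Support comes mainly from one allele at one age, so she must first confirm the fall in her parent strain.

**Question 3. Should she drop genes that also respond to DAF-12 or bacteria?**

No, because she would lose her informative markers. She should standardize the food and compare daf-16; daf-10 with the daf-16 null, then do likewise for daf-12. A marker is DAF-16-dependent only if its repression weakens without daf-16, with a significant interaction in a two-way ANOVA on ΔCt.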